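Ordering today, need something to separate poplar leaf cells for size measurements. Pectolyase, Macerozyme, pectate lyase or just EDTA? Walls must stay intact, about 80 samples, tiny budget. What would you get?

I'd get disodium EDTA. It costs very little for 80 samples and loosens the middle lamella without digesting cellulose, and fixing first preserves cell shape.

Cut strips about 1 mm wide, avoiding major veins. Fix in 3.5% glutaraldehyde for an hour in a fume hood, using vacuum to help it penetrate. Rinse, then incubate in 0.1 M EDTA, pH 9, at 60 °C for about three hours. Tap gently under a coverslip to release the cells. Add glutaraldehyde to today's order if you have none.

Try your toughest leaves first, as mature poplar may need overnight treatment. If they resist, Macerozyme R-10 is the enzyme I'd buy, used at 0.5 to 1% in MES at pH 5.6 for a few hours on fixed, well-rinsed strips. It is also the better choice for living cells, with about 0.4 M mannitol, although its side activities can weaken walls. If you can't order again, add the smallest pack now, since 1 g covers 80 digests of 1 mL. Pectolyase is pricier and easier to overdo, and purified pectate lyase offers little advantage here.

Sample the same leaf position throughout, and measure at least 50 intact cells per sample, keeping palisade and spongy cells separate. For epidermal cells, use nail varnish impressions or cleared leaves, because they tend to stay in sheets.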